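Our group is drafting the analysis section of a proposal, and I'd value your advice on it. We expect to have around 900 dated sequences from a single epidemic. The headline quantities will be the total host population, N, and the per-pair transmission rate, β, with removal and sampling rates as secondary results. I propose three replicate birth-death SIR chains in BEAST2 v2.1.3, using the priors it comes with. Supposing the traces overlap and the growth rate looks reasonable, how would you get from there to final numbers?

A quick write-up of those traces could describe a much larger population, with much slower transmission, than the real one. On idealized simulations, your proposed setup gives roughly five times the true N and typically a tenth of the true β, and its replicate chains still converge. Growth can look reasonable because it depends early on βN, where the two errors partly offset each other.

I would write three tasks into the proposal.

The first and most important is to estimate your headline quantities by kernel-ABC, meaning approximate Bayesian computation with a tree-shape kernel. It searches for parameters that produce trees shaped like yours, and it gets much nearer the true N and β on simulated data. Reconstruct a maximum-likelihood tree that is rooted and scaled to time, and give the parameters uniform priors with finite bounds. Whenever the Markov chain proposes new values, simulate ten trees and randomly trim them to match your number of sequences. Ladderize these and your own tree, and express each tree's branch lengths as multiples of its mean. Calculate the normalized subset-tree kernel between yours and each of the ten, with 0.35 for the decay and 2 for the branch-length tolerance, and let the average guide acceptance. Continue for about 10,000 steps, bringing the separate acceptance tolerance slowly down from 0.02 to 0.01. Request ample computing time, because these steps are far slower than BEAST2's.

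The second is a local test, since labs do not all see the same results. Create several dated alignments resembling your expected data from known N and β, fit them with your exact BEAST2 version and priors, and record how far the estimates fall from the truth.

The third is your three BEAST2 chains, which remain the better source for removal and sampling rates.

N and β still trade off under kernel-ABC, so don't promise narrow ranges. Commit to headlining the kernel-ABC estimates together with their intervals.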